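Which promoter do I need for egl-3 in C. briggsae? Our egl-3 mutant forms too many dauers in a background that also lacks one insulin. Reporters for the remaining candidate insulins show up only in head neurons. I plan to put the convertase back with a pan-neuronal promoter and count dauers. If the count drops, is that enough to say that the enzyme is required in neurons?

No. A drop would show only that neuronal supply can do the job. In C. elegans, convertase transgenes sometimes work from tissues with no detectable substrate, possibly because the enzyme is secreted. For insulin-dependent dauer formation, intestine can do at least as well as neurons. That evidence is thin, and labs working on other phenotypes get rescue only from particular neurons, for unknown reasons, so test it in your species.

Map the enzyme's own expression, then make lines for neurons, intestine and a tissue that lacks it, probably muscle. Any of them might rescue, so use siblings without the transgene as negative controls. Score each line as (M − T)/(M − B), where M, T and B are dauer frequencies in the double mutant, the transgenic line and the insulin single mutant. Compare expression levels before ranking the lines.

The word "required" depends on a different experiment. Delete endogenous egl-3 separately in neurons and intestine in your insulin mutant, see which deletion raises dauer formation, and confirm with single-copy rescue.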